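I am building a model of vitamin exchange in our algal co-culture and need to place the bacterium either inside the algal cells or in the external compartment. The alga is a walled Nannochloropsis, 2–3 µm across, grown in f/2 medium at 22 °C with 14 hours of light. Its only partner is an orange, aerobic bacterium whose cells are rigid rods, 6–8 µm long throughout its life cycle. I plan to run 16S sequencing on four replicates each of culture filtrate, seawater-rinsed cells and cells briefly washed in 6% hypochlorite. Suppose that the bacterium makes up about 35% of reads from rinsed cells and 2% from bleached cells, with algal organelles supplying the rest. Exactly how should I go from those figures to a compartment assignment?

The dimensions tell you more than the read percentages. A rigid rod at least 6 µm long is at least 6/3 = 2 times the diameter of your largest algal cell, so it cannot fit inside.

The possible exceptions fail on your description. A flexible cell might coil, but these rods are rigid. A small developmental form might fit, but they remain 6–8 µm long throughout their life cycle. The walled alga cannot stretch to twice its width, and there is no second bacterial partner to supply an internal signal.

The 2% remaining after bleaching therefore does not indicate a protected intracellular population. Sequencing detects DNA whether or not its owner is alive, and a brief hypochlorite wash can leave amplifiable DNA in dead cells or clumps. Carryover between samples could also contribute. You do not need to distinguish these to assign the compartment.

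The 35% in rinsed cells is consistent with bacteria attached to the algal surface, or simply collected with the algae during pelleting or filtration. Likewise, few bacterial reads in the filtrate would not imply an internal location, because a filter that retains the alga may well retain these rods.

Nor should you divide the bleached percentage by the rinsed one to estimate an internal fraction. Both are shares of a pool that includes algal organelle DNA, and depend on gene copy number, extraction and amplification. Their fall is consistent with bleach reaching the bacterial DNA more readily than the organelle DNA, as expected for an external partner.

Place the bacterium entirely in the external compartment and set its intracellular fraction to zero, with vitamins passing through the medium and across the algal wall and membrane. Given the sizes you state, I am essentially certain of this assignment, and you do not need the sequencing to make it.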